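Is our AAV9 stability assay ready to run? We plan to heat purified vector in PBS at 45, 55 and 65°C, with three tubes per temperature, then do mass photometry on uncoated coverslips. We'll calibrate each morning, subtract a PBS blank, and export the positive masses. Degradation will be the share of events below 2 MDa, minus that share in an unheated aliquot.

Both subtractions assume that the background stays the same from tube to tube. That fails whenever the specimen generates spurious signal through its dealings with the sensor. A blank lacks the source altogether, and an untreated control has the wrong amount if treatment alters those dealings.

This is a known problem for rAAV8 in PBS on bare glass. Intact capsids land and leave repeatedly, and their fleeting contacts probably explain the broad low-mass counts that appear without any fragments. Heating past about 60°C makes VP1/VP2-containing capsids stay put, which suppresses the counts. If AAV9 does likewise, you'll subtract too much at 65°C and could report no damage, or even negative damage.

For your serotype that's only a suspicion, so run a pilot before treating these counts as degradation. Export the whole signed histogram at every temperature, including the unheated control. In mirrored capsid windows, calculate U = unbinding/(binding + unbinding). Near 0.5 means reversible contact, and near zero means sticking. If counts from 0 to 2 MDa and from −2 to 0 MDa both follow U, abandon your score, and don't assume that subtracting the negative side repairs it. Test genome-sized peaks with nuclease, and report fragments only when sedimentation velocity on the same material confirms slower species.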